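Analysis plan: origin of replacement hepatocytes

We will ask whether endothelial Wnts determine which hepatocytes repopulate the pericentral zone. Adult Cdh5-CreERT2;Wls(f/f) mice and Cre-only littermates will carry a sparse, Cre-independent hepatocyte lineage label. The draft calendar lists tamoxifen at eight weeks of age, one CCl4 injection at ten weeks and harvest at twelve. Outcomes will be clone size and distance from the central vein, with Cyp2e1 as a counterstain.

Tracing replacement requires comparable cell loss, so the calendar will be amended to put CCl4 before tamoxifen. Earlier deletion prevents detectable damage, even with some Cyp2e1-positive layers remaining, and small clones could then simply mean that nothing needed replacing. Because other zonation mutants sustain reduced or normal injury, the counterstain will not serve as an injury estimate. We will measure day 2 ALT/AST in every animal and necrosis in a satellite group of each genotype. Clone differences will be interpreted as altered replacement once those measures agree between genotypes.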